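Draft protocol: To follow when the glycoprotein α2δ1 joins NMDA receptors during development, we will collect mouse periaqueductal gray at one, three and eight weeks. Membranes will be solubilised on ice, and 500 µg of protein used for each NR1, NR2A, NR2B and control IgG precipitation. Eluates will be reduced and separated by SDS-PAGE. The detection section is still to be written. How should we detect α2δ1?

Comments: You will be comparing fractions of a heavily modified protein, and they need not be modified alike. An antibody responds to one small patch, so hiding that patch has the same effect as removing the protein. Nerve terminals can look emptied of alpha-synuclein with one antibody while another still finds it, possibly because aggregation buries the first one's site.

Here an overlooked fraction would make α2δ1 seem to join a subunit late, or never. In this tissue, the antibody to residues 527–576 can detect α2δ1 in input and NR2A lanes while missing it with NR1 and NR2B, perhaps through differences in glycosylation. Whether that varies with age is unknown, so use separate epitopes throughout.

1. Divide every eluate between two gradient gels, each with input and IgG lanes.
2. Transfer to 0.2 µm PVDF to retain the small δ1 chain.
3. Probe one blot for the α2 N terminus, expecting 140–150 kDa, and the other for δ1.
4. At each age, record association when both signals reproducibly exceed IgG. Record none detectable only when all probes are negative despite good subunit capture.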